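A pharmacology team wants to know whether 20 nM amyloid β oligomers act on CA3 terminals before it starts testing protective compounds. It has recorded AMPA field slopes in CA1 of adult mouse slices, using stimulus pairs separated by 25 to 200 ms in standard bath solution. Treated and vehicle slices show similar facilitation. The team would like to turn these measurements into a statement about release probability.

Both slopes were read through AMPA receptors that were exposed to amyloid and free to desensitize. To see why that matters, approximate each response as R = Npqa, where N counts release sites, p is release probability, q is quantal size and a is receptor availability. With N and q constant within a pair, the paired-pulse ratio is

PPR = (p₂/p₁) × (a₂/a₁).

Increased release normally lowers the first factor. If oligomers desensitize receptors that pulse one would otherwise have desensitized, the second factor rises, and the product may stay constant. This mechanism is unreplicated, and labs disagree on whether a₂/a₁ is normally below one, so test it in your preparation.

One product cannot determine two factors. The main step is therefore to measure release independently, with pHluorin or FM1-43 imaging, and favor that result in any conflict. Allow for either direction, since low doses can enhance release and higher doses can suppress it.

A supporting test follows from pushing a₂/a₁ toward one:

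1. Apply 100 µM cyclothiazide to both groups, matching solvent and duration. It can also affect release and inhibition, so measure its effect against time-matched slices lacking it.
2. Let responses settle for at least 10 minutes, checking for population spikes.
3. Record several baseline intervals, including 25 and 50 ms. Add oligomers or vehicle, maintain cyclothiazide, and record again 30 minutes later.
4. Compute mean R₂/mean R₁ and compare its change across groups. Lower PPR with larger R₁ suggests increased release, and the opposite suggests a decrease.
5. In other slices, add cyclothiazide last. Directly test the interaction ΔPPR(vehicle) − ΔPPR(oligomers), where Δ is the change cyclothiazide causes. Masking predicts a positive value, with greater response growth but little PPR change after oligomers. Without a rise in control PPR, the explanation lacks support.

If CaV2.1 channels drive an increase, blocking them should prevent it. The existing recordings alone cannot exclude altered release.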